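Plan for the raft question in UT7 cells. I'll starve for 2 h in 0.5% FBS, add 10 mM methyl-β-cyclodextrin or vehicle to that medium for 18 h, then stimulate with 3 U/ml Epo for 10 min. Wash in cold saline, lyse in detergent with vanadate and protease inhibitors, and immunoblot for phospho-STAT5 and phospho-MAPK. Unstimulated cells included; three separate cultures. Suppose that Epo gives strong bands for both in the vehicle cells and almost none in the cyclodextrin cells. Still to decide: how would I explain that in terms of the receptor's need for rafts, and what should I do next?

The tempting explanation is that removing cholesterol disperses rafts and uncouples the Epo receptor from JAK2, silencing both pathways. But I have to ask what state these cells will be in. Methyl-β-cyclodextrin at 10 mM strips a large share of cellular cholesterol within 30–60 minutes. Eighteen hours is roughly 20 to 35 times that exposure, and 0.5% serum offers almost no lipoprotein to buffer or replace the loss. UT7 cells also depend on growth factors and will have been starved for 20 hours.

For damage to explain the blot, most cells would have to be leaky, dying or unable to signal. Under these conditions I think that is likely. Leaky cells lose ATP and soluble proteins, including STAT5 and MAPK, so both phospho-bands would vanish whether or not the receptor needs rafts. Healthy vehicle cells and unstimulated controls cannot separate those explanations.

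I would therefore read the missing bands as probable cell damage and draw no conclusion about rafts. Next I would check dye exclusion, cell recovery and total STAT5 and MAPK after this treatment. Then I would starve the cells first and apply about 2.5–10 mM cyclodextrin for only 30 minutes, choosing a dose that lowers measured cholesterol while preserving viability and surface receptor. I would include cholesterol-loaded cyclodextrin, cholesterol add-back after depletion, and phorbol ester to show that MAPK can still be activated. Losing the Epo response in intact, responsive cells and restoring it with cholesterol would support a cholesterol requirement consistent with raft involvement.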